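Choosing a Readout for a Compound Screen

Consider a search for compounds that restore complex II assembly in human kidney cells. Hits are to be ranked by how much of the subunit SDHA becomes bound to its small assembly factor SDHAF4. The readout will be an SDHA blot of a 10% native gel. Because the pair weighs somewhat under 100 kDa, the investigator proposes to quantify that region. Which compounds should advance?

Ranking requires locating the pair first. With purified human proteins on 10% native gels, SDHA–SDHAF4 runs near 150 kDa, and SDHAF4 alone forms a ladder of oligomers. Similar behavior in kidney cells would put the desired product outside the measured region.

Since positions vary between laboratories, load the individual purified proteins and verified complexes alongside the extract, and confirm association by co-immunoprecipitation. For membrane targets, also match detergent and lipid before rejecting a candidate. Advance the compounds that strengthen the band supported by both tests.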